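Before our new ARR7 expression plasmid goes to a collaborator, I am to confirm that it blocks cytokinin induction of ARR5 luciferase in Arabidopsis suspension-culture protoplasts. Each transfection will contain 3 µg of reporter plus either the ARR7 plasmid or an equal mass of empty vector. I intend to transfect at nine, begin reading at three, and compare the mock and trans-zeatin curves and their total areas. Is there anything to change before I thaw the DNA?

My DNA mixes contain no added B-type regulator, so the induction will be small, though reproducible. That becomes a problem when a job needs a large signal, and ARR2 plasmid is then the way to get one. An open search for inhibitors would call for wells both with and without it.

My only effector, however, is ARR7. It blocks induction of the reporter alone and fails to do so once ARR2 is added. Boosting the signal would hide the very activity I have to confirm, and a good plasmid would look dead.

The timing is also sound. Nine to three is six hours, which avoids the high background and poor induction that follow a night's rest. I will add 200 µM D-luciferin at three, read every five minutes, give 1 µM trans-zeatin or mock at four, and continue for ten hours. A small treated-minus-mock difference can miss real inhibition, so comparing whole curves and total areas is the right analysis.

I will run the experiment as written, without ARR2.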